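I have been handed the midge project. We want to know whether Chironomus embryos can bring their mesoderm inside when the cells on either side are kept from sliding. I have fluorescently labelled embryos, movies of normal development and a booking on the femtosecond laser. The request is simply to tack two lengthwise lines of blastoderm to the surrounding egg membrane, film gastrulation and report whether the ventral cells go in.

What I need is a bond that outlasts internalization, so depth is my first decision. My instinct is to aim into the bright apical cytoplasm. In Drosophila, though, being just 2–5 μm under the surface gives a temporary hold, while aiming at the boundary between epithelium and vitelline membrane holds through invagination. If my lines quietly came loose, I might claim that midges can do without lateral movement.

I will therefore find that boundary and readjust the focus as I work along each line. I can borrow the fly settings to begin with: 1,030 nm, 50 MHz, 40 ms and about 200 mW filling the back aperture of a 1.1 NA water objective. The rule is only bench experience in flies, so I must recalibrate for this species.

A quick pilot will not do, because cells that nothing is pulling yet look anchored anyway. I will film until untreated siblings finish internalizing and beyond, then draw kymographs across both lines. If either starts moving, I will stop calling it fixed from that frame.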